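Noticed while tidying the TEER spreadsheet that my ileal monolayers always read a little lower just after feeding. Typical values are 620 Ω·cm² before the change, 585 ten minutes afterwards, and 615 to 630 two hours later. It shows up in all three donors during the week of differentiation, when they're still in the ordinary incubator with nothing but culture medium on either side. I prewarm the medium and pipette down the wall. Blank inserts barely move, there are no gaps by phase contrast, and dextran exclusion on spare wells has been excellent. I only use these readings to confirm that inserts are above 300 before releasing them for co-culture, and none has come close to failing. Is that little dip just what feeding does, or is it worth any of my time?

That dip is just what feeding does, and it isn't worth chasing. A medium change briefly shifts temperature and pH and mildly disturbs the cells, any of which can move TEER by a few percent. Yours falls about 6%, recovers fully within two hours and behaves the same in all three donors, with good dextran exclusion to back it up.

Even at 585, you're at nearly twice your release threshold, so it can't affect your decision. Take the release reading before feeding, or at least two hours afterwards, to keep the numbers comparable, and carry on as you are.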